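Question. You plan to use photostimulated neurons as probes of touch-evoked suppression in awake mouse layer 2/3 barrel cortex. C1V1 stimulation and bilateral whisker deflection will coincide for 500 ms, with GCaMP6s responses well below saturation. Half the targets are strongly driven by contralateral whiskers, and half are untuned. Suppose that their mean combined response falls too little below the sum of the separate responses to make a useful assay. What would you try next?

Model answer. A ceiling on the indicator is the obvious worry, but these responses are well below saturation.

More important is that the readout merges distinguishable groups. When only one changes, the other pulls the result toward zero. Seedlings moved to the inhibitor fluridone offer an extreme example: old root branches more and new root branches less, so the total may hardly move.

Here, if half the targets lose 0.1 ΔF/F and half lose nothing, the mean loses only 0.05. A usable assay might be abandoned as weak.

That split is what the limited evidence for this preparation indicates, although its cause is unknown. Well-driven, contralateral-preferring cells respond at about the linear sum, while untuned and ipsilateral-preferring cells fall about 0.1 short. I would therefore confirm each cell's class on separate trials, then interleave light, whisker, combined and blank trials. For each class and session, I would subtract the combined response from the sum, using untuned cells as the probes and expecting no discount in the driven ones.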